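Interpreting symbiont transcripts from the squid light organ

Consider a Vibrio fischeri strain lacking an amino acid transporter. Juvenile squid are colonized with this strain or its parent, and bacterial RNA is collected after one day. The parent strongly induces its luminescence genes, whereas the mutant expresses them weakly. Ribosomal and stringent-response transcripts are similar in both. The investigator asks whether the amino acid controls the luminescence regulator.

First establish whether the mutant can still induce any gene. Quiescence can mimic specific repression, and normal ribosomal or stringent-response transcripts cannot exclude it, because RNA-seq measures relative abundance. Equip both strains with an unrelated inducible reporter. Pulse separate animals soon after colonization and at one day, with vehicle controls and viable counts, and compare the fractions of bacteria responding. Living mutants that respond only early, while wild type responds both times, have become quiescent. A retained late response justifies studying specific regulation. Evidence for this effect is limited to one species in macrophages, so test it in squid before assuming it.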